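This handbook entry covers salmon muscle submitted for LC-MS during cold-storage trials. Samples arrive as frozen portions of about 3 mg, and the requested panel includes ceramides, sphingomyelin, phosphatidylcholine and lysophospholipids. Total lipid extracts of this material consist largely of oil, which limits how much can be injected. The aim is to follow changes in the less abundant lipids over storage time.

1. Add class-matched standards, including deuterated ceramide, then extract and dry. Early addition lets them correct for later losses.
2. Make 2.0 mL of water up to 100 mL with anhydrous methanol. **Do not substitute 95% methanol.** Compared with dry methanol, 2% water sacrifices roughly a quarter of the ceramide signal and 5% sacrifices more than half, apparently regardless of chain length.
3. Add 1 mL of this mixture and 2 mL of hexane. This much water is enough to reject most triglycerides and cholesteryl esters while keeping phospholipids and hexosylceramides.
4. Vortex three times for 30 seconds and centrifuge for five minutes to equilibrate and separate the layers.
5. Reserve the upper layer. Do not wash again with hexane, since that should strip more ceramide.
6. Dry the lower layer under nitrogen at 30°C. Dilute it less than crude extract to regain sensitivity.
7. Before the first batch, analyze both layers of pooled extract in triplicate at 0%, 2% and 5% water, because these losses are unconfirmed for oily fish. Select the least water that removes enough oil.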